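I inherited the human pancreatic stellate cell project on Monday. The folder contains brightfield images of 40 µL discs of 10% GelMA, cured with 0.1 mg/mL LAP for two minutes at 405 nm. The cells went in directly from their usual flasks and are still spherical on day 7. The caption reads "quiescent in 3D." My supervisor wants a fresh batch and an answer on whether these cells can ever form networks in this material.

I must preload the next batch with 5 mM N-acetylcysteine for two hours at 37 °C, immediately before harvest. That means 50 µL of 1 M stock, at pH 7, per 10 mL of medium. Three PBS washes come next, because antioxidant carried into the GelMA could weaken crosslinking. Then I'll detach, pellet, resuspend at one million cells/mL and cure without delay at 5.5 mW/cm² for 120 seconds.

My reason is that even this little LAP can be lethal to stellate cells once lit, presumably through radical damage. Brightfield cannot tell me whether those spheres were quiescent or dead, and repeating the old procedure would only reproduce the ambiguity.

I'll make some discs the old way too, and put both sets through live/dead staining on day 7. I expect star-shaped, interconnected cells after pretreatment, although the rescue will be incomplete. If the untreated spheres include many dead cells, that caption has to go. Comparing ACTA2, CTGF, IL6 and LIF against monolayers will help me spot unwanted activation.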